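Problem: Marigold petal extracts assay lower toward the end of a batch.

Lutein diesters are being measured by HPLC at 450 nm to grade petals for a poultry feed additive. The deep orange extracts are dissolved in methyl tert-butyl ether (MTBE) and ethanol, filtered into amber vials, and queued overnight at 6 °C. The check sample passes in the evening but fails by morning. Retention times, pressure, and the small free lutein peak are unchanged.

Very apolar carotenoid esters can slowly leave solution when chilled, even with MTBE present, and the needle samples only what remains dissolved. Amber glass cannot prevent this.

Set the tray to 20 °C, and guard against oxidation with 0.1–0.2% butylated hydroxytoluene in the extraction solvent. Warm the failed vial to room temperature, mix, and reinject it. A restored peak supports precipitation.

Crystallization is the probable cause but is unproven, and lutein esters need their own check. Before repeating the batch, inject your strongest extract hourly for a full run and confirm that its area stays level.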